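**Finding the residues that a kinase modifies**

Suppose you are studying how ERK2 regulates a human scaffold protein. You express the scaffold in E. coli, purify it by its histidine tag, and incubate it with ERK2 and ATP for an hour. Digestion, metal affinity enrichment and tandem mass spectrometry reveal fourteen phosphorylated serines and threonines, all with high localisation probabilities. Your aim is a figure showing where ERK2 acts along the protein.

A protein made in bacteria can yield convincing phosphosites without any added kinase. The host, contaminating enzymes and instrument carryover are all possible sources. A localisation probability tells you where a phosphate sits but not what put it there, so drawing all fourteen sites could overstate the targets, perhaps twofold. That estimate rests on little evidence, and findings vary between laboratories. Your own controls must settle it.

The essential measure is a replicated comparison. Divide one scaffold batch into at least three reactions with ATP and ERK2 and three with ATP only. Add the same amount of β-casein to each before digestion, then digest, enrich, measure and search them alike. Run the controls first or put blanks between samples.

Next, tabulate how often each site appears in each condition, combining overlapping peptides. Replication matters because background comes and goes. With detection probability p, the chance of missing a site in n independent controls is (1 − p)^n. For p = 1/3, even three controls miss it 30% of the time.

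For this reason, also integrate each phosphopeptide's peak in every run, whether or not it was identified there. Divide by the β-casein signal and judge the kinase-to-control ratio against variation among replicates.

Sites found reproducibly with ERK2 and absent from controls are kinase-dependent. Sites in both remain candidates until the areas confirm an increase, and unchanged sites cannot be credited to ERK2. Show the control results for each. Without controls, the figure may say only "detected".

Confirm key residues by radiolabelling wild-type and alanine-substituted scaffold, which counts only new phosphate. Include scaffold-only and kinase-only reactions. An inactive ERK2 preparation checks for contaminating activity, while a reaction without ATP reveals pre-existing phosphate.

Finally, examine coverage and probe gaps by another technique, since the map may omit true targets. Site preference requires occupancy data, and conclusions about cells require cellular experiments.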